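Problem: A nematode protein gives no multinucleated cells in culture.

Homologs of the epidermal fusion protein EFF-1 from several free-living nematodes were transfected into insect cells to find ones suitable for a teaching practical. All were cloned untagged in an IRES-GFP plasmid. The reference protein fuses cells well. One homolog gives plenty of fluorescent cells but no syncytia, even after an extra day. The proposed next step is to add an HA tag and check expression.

The negative homolog has only ever been expressed with IRES-GFP behind it. That cassette can leave a weak but working fusogen undetectable, and longer incubation may not help. Fluorescence shows that the plasmid arrived, but GFP is translated separately and does not measure the upstream protein. The reference may simply be strong enough to tolerate the vector. Adding HA now would keep the cassette and introduce a second possible cause of failure.

Evidence for this effect is qualitative, and it may not extend to this family. Check it as follows.

1. Reclone the homolog with no tag and no other reading frame on its transcript. This is the decisive change. Put every protein you want to compare into the same backbone.
2. Assess delivery with a GFP plasmid in parallel wells. If you prefer to co-transfect it, confirm that weak positives still fuse.
3. Test your insect line and a highly transfectable line such as 293T, using a promoter suited to each. Give both lines empty vector and a known fusogen. Disregard negatives wherever that fusogen fails, and do not assume that cells from the natural host would be permissive.
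4. Stain nuclei and F-actin, then record how frequent and how large the syncytia are. Average two diameter measurements for each, covering at least 30 syncytia across four wells. Compare constructs by a Kruskal-Wallis test followed by Dunn's test.
5. Only then use tagged versions to examine protein expression and location, and IRES versions to assess transcript presence. Before trusting either, compare it with its own unmodified counterpart at the same times, for example 18 and 48 hours.
6. If the plain construct repeatedly fuses cells and the reporter version does not, record the homolog as fusogenic with construct-dependent detection. If every version fails, record no detectable fusion under these conditions and look into expression and surface delivery.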